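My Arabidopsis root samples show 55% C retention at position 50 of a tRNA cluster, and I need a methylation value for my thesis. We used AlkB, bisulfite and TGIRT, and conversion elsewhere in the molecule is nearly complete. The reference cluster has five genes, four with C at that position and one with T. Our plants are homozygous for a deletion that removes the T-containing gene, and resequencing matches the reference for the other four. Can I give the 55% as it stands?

Yes. A mixed C/T cluster needs care when its U-encoding members are expressed, because a modified uridine, particularly acp3U around position 20, can withstand AlkB and appear as C in TGIRT reads. Your plants have lost the only T-containing gene, so every transcript in this cluster encodes C50.

Use the ordinary C/(C+T) ratio. Do not divide by four fifths, since a deleted gene dilutes nothing. With good conversion elsewhere and a recognised methylation position, you can give the result as approximately 55% m5C50.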